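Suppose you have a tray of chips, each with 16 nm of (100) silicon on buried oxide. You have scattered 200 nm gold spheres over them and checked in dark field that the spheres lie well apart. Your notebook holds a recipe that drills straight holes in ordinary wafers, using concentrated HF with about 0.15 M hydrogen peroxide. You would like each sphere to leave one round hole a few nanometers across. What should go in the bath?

Keep the HF concentrated, but bring the peroxide down to about 20 mM. Your wafer recipe relies on HF making up more than 0.7 of the combined moles of HF and peroxide. In a film this thin, even 0.985 can fail. The gold travels sideways, carving slits under 10 nm wide and up to micrometers long, probably because the oxide blocks its descent while plentiful oxidant keeps it etching.

So mix fresh water, 49% HF and 30% peroxide at 160:320:1 by volume. Cover any exposed backside oxide, apply 10–20 µL, and etch for about a minute. Take full HF precautions, because a small splash on skin can kill. Spheres this large should detach and leave pores of 4–5 nm.

The evidence for this peroxide level is qualitative and comes from one HF concentration, so test a chip. Search SEM fields several micrometers wide before zooming in, and look optically for circular undercuts in the oxide. If you find slits, halve the peroxide, hold the HF steady, and try another chip.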